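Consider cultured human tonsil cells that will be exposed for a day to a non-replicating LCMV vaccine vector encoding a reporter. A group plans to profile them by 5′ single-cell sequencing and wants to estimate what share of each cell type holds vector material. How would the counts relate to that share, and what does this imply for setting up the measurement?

A vector molecule is counted only if it is captured, sequenced and assigned to a gene. Let those successive probabilities be c, s and a. Assuming molecules behave independently, a cell holding n of them is detected with probability 1 − (1 − csa)^n.

It seems natural to set c to zero, because oligo-dT targets poly(A) tails and arenavirus RNA has none. However, standard 5′ kits detect replication-competent arenavirus vectors in cultured human blood cells. That c is also adequate for a non-replicating vector in tonsil cells is an assumption to check.

With a host-only reference, a really is zero, whatever the primer. Adding the four viral genes, or those the construct retains, and the reporter removes that barrier. Aiming for at least 30,000 reads per cell supports s.

Dividing cells with any vector count by all cells of that type then estimates the share holding RNA, which need not mean infection. Missed molecules lower it and background raises it, so inspect mocks and exposed samples' empty droplets.

The group should therefore start with the unmodified kit and extended reference, checking against reporter flow cytometry before investing in custom primers.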